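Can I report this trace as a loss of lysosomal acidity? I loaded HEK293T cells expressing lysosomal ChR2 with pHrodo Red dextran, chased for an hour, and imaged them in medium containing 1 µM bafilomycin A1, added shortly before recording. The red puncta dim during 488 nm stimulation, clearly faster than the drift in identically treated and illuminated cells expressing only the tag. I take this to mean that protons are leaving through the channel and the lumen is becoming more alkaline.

Yes, that reading is sound. ChR2 gives a surprising answer when V-ATPase is active: in HEK293T cells it then acidifies lysosomes despite conducting protons, and anyone wanting a drug-free pH rise needs lysosomal NpHR3.0 with 594 nm light. Your medium contains bafilomycin, however, so the pump is blocked. Under that condition, opening ChR2 lets the remaining proton gradient run down, and pH rises as you expected.

Your reporter agrees, because pHrodo dims as pH rises. It also suits this channel, since imaging pHluorin would itself activate ChR2.

Go ahead with the usual analysis. Subtract background, divide each cell's fluorescence by its prestimulation value, and plot this F/F0 beside the tag-only traces. Those controls account for bleaching and for the drift caused by the drug alone, so the additional dimming is the response of interest. Summarise it across independent experiments.

Describe the result as light-induced alkalinisation in the presence of bafilomycin. Keep it in relative fluorescence unless you have a calibration that converts the signal to pH units.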